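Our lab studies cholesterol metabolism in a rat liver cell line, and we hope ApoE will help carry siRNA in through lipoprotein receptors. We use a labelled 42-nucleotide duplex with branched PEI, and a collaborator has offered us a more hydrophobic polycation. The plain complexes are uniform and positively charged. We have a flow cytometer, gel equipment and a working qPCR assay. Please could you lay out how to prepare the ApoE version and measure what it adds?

The customary route is to treat particles with polysorbate 80 and then let ApoE adsorb. It works for solid nanoparticles, but with siRNA polyplexes you risk losing essentially all uptake. Diameter and charge can remain ordinary and protein binding can improve, so routine quality control gives no warning. Cutting the surfactant dose can destabilize PEI complexes. Work without it, as follows.

1. Calculate the polymer required: mass in pg = pmol siRNA × nucleotides per duplex × N/P × mass per protonatable unit. For one well with PEI at N/P 7, this is 50 × 42 × 7 × 43, or about 0.63 µg. Ask your collaborator for the other polymer's unit mass and working ratio.
2. Add the polymer to the duplex in 10 mM HEPES, pH 7.2, and let it stand for 30 minutes.
3. Bring ApoE to 12.5 µg/mL and hold for one hour at room temperature. Try concentrations on either side, since this one has not been optimized.
4. Dose 24-well cultures with 50 pmol siRNA per well for 24 hours in serum-free medium. Run free siRNA and equal volumes of uncoated polyplexes alongside.
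5. Quench with trypan blue and run the cytometer. Quenching matters especially for hydrophobic polymers, which cling to membranes.
6. Pellet a separate batch twice at 12,500 g for 10 minutes, and run SDS-PAGE next to an ApoE standard. PEI may show no ApoE band with Coomassie.
7. Measure knockdown by qPCR, and select on this together with uptake.

Do accept the offered polymer. ApoE may add only a tenth or two to PEI uptake, whereas a hydrophobic carrier can gain half or more, with a smaller improvement in silencing. These expectations have limited support and may not transfer to liver cells. Receptor involvement is also unproven, so check whether receptor-associated protein competes away any gain.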